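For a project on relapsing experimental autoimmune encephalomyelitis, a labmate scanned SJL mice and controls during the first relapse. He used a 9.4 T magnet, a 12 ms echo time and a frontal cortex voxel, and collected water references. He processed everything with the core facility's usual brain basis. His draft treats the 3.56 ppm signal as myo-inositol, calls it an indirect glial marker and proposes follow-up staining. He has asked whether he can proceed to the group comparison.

He can proceed, because his assignment suits the tissue he measured.

The reason to hesitate over this peak in this disease comes from lumbar spinal cord. Grey matter there is rich in glycine, whose singlet lies too close to myo-inositol for inspection or integration to separate them. A fit lacking glycine can then overstate myo-inositol and invite a mistaken claim of gliosis. His voxel, though, is in frontal cortex. Glycine is a minor contributor in forebrain, and myo-inositol remains the default even when the animal also has cord disease.

The remaining work is routine. First, he should review the localiser images to make sure the same cortical region was sampled throughout, and discard broad or distorted spectra under the facility's normal criteria. Second, he should confirm that the basis matches his sequence and 12 ms echo time, and that the fitting window reaches 4.2 ppm. That lets the 4.06 ppm resonance help constrain myo-inositol. Third, he should examine the residuals for baseline errors or poor water suppression.

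Fourth, he should keep values whose Cramér-Rao bounds are about 15% or better and state the number retained from each group. Fifth, he should compare creatine with the water reference, since a lower denominator could masquerade as higher myo-inositol. Finally, provided creatine is stable, he should estimate the group difference in myo-inositol/creatine and its confidence interval, using one value per mouse.

Nothing here calls for rescanning at a longer echo time or preparing phantoms. His wording can also stay. An increase would be reasonably described as raised cortical myo-inositol suggestive of glial activation, and the staining he has already proposed will test that interpretation.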